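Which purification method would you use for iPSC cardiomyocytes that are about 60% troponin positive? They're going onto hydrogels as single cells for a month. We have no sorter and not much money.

Lactate selection is the best fit. It's cheap and often takes a 60% culture to around 90% or better.

At about day 10 to 12, rinse and switch to glucose-free RPMI with B27 and 4 mM sodium DL-lactate. Select for four days, changing every two, and extend to six before replating only if non-beating cells persist.

You can then replate and maintain them in that medium without glucose recovery, adding 5 µM Y-27632 and 5% KnockOut Serum Replacement for the first 24 hours. Single cells returned to glucose can start stronger but weaken and die sooner. Results vary between labs, so first compare survival and beating in both media over your full month.

Check troponin on a spare well before committing your gels, since surviving non-myocytes can multiply over a month. If thick sheets select poorly, replate more thinly and repeat briefly.

Magnetic depletion is the alternative if metabolic stress would confound your experiment. It needs no sorter, but costs considerably more.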